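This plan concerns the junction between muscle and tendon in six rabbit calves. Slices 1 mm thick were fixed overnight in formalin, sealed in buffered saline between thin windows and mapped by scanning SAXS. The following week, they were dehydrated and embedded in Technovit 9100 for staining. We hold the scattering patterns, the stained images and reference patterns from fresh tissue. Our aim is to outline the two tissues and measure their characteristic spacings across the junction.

Fitting windows depend on the tissue's state during exposure. Once formalin-fixed muscle is embedded in Technovit 9100, collagen peaks can vanish while myofibril peaks persist at about 1.4 times their native q, an outcome that neither toughness nor the response to ethanol predicts. Our slices were scanned wet, before embedding, so native windows apply and no shrinkage factor is needed.

1. We will confirm the muscle peaks in the fresh references, then refine starts of 0.17 and 0.30 nm⁻¹ on summed equatorial sectors from the fixed slices.
2. Each pixel will be fitted with two Gaussians plus background, giving d = 2π/q. We will check for a position ratio near √3 and scattering perpendicular to the fibres.
3. Collagen's fifth and sixth meridional orders will be fitted near 0.47 and 0.57 nm⁻¹, giving D = 2πn/q. The third is excluded because it can overlap muscle scattering.
4. We will outline tendon and muscle by their respective peak intensities, compare the outlines with the stains and report the spacings as near-native values from fixed tissue.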